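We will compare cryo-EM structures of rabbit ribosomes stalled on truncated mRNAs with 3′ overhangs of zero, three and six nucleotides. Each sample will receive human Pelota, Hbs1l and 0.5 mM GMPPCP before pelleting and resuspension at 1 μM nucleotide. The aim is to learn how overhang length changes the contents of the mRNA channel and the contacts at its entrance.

After modeling the mRNA and Pelota's β3′-β4′ loop, we will tabulate all reagents at their peak concentrations. The final buffer alone could mislead us because, anecdotally, this preparation can leave GMPPCP-like density at the latch (h18, h34 and uS3) despite dilution. We will therefore try GMPPCP in compact density there before considering the Hbs1l N-terminus suggested by yeast structures. Density that is connected to a chain or shaped like a fold will be built by homology.

All three samples contain GMPPCP, so the series cannot test dependence on it. For that we will use any existing vacant-channel maps with identical factors but no GMPPCP, filtered to the same resolution.

Is fitting sure to identify the occupant? No. A co-purified nucleotide could look the same, and the assignment gains support if the density weakens without the reagent.

If the fit is poor or the density persists, we will test alternatives or leave it unmodeled. Otherwise, we will report a probable reconstitution artifact, cite the 0.5 mM assembly step, and exclude it from our explanation of overhang sensing.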